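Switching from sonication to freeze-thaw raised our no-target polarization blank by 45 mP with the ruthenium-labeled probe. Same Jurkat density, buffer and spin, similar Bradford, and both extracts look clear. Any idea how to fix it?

Try a nuclease first. Sonication shears DNA, whereas freeze-thaw can leave long strands that survive the spin, along with RNA, without showing up by eye or Bradford. These can slow the probe's tumbling by raising viscosity or binding a cationic ruthenium complex, and the long lifetime makes it sensitive to that slowing. Digestion should help either way.

Add Benzonase at 50 to 100 U/mL with 5 mM MgCl2 in excess of any EDTA, plus protease inhibitors, leave for up to 90 minutes at 37 °C (colder for an unstable target), and spin again. Compare that with mock-treated extract, a briefly sonicated aliquot of the same extract, and probe plus nuclease in buffer. Increase the dose or time until the blank stops falling. If digestion restores the blank and your target stays intact and soluble on a blot, make it routine. If it only partly helps, try 250 to 300 mM NaCl, checking that target binding survives.

If sonication works but nuclease doesn't, suspect membrane fragments or other large particles binding the probe or scattering light. Spin harder, ideally at 100,000 × g for 30 minutes, or add 0.05% Tween-20. Read extract without probe too, since ruthenium is dim and a little polarized scatter matters. Subtract any such signal from each channel before calculating mP.

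Should the offset persist, go back to sonication, or prepare standards in identically digested freeze-thaw extract if enough assay window remains.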